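Fresh flavopiridol goes into a dish of zebrafish larvae every day, yet the phosphorylation that this kinase inhibitor initially suppresses can return to normal within about three days. Feedback may be responsible. A late sample therefore needn't represent an inhibited animal.

Ammonium chloride, which neutralises acidic cell compartments, can sharply lower viral yield when added midway through an infection, yet leave it normal when present throughout. The cells possibly compensate. In each case, the effect of new exposure exceeds that of continued exposure.

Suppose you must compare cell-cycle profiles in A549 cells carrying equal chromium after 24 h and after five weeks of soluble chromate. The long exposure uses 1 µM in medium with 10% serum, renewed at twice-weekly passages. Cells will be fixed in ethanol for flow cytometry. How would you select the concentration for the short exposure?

The task invites you to infer a late state from an early response, which may not last.

| Case | Continued treatment | Quantity that can fall short |
|---|---|---|
| Larvae | Daily inhibitor | Kinase suppression |
| Infected cells | Drug throughout | Reduction in yield |
| A549 | Chromate at every passage | Internal chromium |

Assuming steady accumulation would lead you to overdose the short arm and attribute any extra arrest to timing. The match is imperfect, because chromium content might fall through crowding or medium depletion without any adaptation. Its cause is unknown, so culture conditions need controlling too.

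Limited evidence shows that A549 chromium can settle near one third of its 24 h value despite redosing and reduced growth. Measure the chronic plateau first in a two-week pilot, fixing harvest density, medium volume and interval since dosing. Subtract background, then calculate:

Matching dose = acute test dose × chronic burden / acute test burden.

Expect about 0.35 µM, and confirm by testing 0.1–1 µM at the chronic harvest density.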